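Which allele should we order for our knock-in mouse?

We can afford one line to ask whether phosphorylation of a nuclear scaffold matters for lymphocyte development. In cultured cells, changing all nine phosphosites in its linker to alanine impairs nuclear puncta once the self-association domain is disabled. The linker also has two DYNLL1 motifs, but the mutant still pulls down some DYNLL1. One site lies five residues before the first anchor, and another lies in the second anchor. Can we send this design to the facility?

Hold the order until you have tested an allele that leaves both DYNLL1 footprints intact. Protect each anchor, at least five residues before its start, and a short stretch after it, including any doubtful positions. Put alanines only at the remaining sites.

DYNLL1 binds a strand much longer than its anchor. Your upstream substitution could weaken the first motif and compound the damage to the second. A surviving band is little comfort, because partial binding may be inadequate without self-association. You could spend a year breeding a binding mutant and credit its phenotype to phosphorylation.

In cells, also test each protected site alone and then in combination. Score binding and puncta against the parent and an anchor-disabled version, all with self-association disabled. Check binding with and without kinase activation. Evidence for direct flanking effects is limited, so compare unphosphorylated wild-type and mutant fragments too.

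If the redesigned allele binds normally and still impairs puncta, it is your better candidate. If puncta recover, resolve what the protected sites do before buying any mouse.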